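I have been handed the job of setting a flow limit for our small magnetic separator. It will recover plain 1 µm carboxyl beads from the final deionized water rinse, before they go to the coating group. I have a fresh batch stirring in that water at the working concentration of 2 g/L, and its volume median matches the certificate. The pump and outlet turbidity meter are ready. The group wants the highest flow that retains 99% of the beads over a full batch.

My first thought is whether water is a fair test liquid. It can mislead with RNA-loaded oligo(dT) beads, which can gather into clusters several microns wide in stirred water while staying single in high-salt buffer with SDS. RNA probably does the linking. A water test then measures the capture of easy, large objects, although the process has to catch small ones.

These beads have a plain carboxyl surface and carry no RNA. Such beads stay single in deionized water, which agrees with the size I already have. They are also the real product in its real liquid. I can run ordinary breakthrough curves and read turbidity as concentration.

1. I will zero the meter on rinse water and prepare dilutions of the feed. The calibration has to resolve values below 0.02 g/L, since that is 1% of the inlet concentration.
2. I will prime the separator, clear any bubbles and set the field to its operating value. The tank stays stirred so that settling does not change the feed.
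3. Starting at a low flow, I will pump one full batch volume and log outlet turbidity against volume delivered. A timed collection will confirm the pump rate.
4. I will convert the readings to concentration and integrate over volume to get the escaped mass. Retention is one minus the escaped mass divided by the mass fed.
5. I will flush the chamber with the field removed, wait for the baseline to return, and repeat at higher flows until retention falls below 99%.
6. I will repeat the highest passing flow and check that recovered and escaped beads add up to what went in.

My report will recommend a setting slightly below that flow, to allow for pump variation, and will state that it applies to these uncoated beads in rinse water at 2 g/L.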